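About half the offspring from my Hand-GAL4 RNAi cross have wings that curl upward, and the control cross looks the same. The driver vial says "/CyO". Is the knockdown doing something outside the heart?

No, the curled wings come from CyO, a balancer chromosome carrying the dominant Curly marker. Your driver parents have one Hand-GAL4 chromosome and one CyO, so half their offspring inherit each, in both crosses.

The curly flies have no driver and therefore no knockdown. Collect only straight-winged offspring from both crosses, and check whether the RNAi stock also carries a balancer you need to select against. Curly siblings make poor controls because the balancer has effects of its own.

Sort once the wings have fully expanded, and rear at 25 °C, since the curl can be faint at 18 °C. Expect to keep only half the offspring, so double your crosses. If any data already include curly flies, separate them out or repeat those measurements.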